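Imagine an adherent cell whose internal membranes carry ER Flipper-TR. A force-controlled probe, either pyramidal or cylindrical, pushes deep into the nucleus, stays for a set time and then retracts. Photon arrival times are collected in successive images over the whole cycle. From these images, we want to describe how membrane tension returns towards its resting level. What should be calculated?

Start with what an image measures. The dye senses lipid packing, and its lifetime serves as a readout of tension. Fit a two-exponential reconvolution, fix the short component within each image, and call the long component L. Treat the ER, envelope and contact site separately, because cylinders raise L more at the contact site and less in the ER than pyramids do.

Next, fix hold time and retraction speed so that cells share a loading history. Image before contact, repeatedly during the hold and immediately after retraction. Acquisitions of 18 or 40 seconds are adequate. For one cell and region, the two images on either side of retraction are related by:

L(first after) = L(last in contact) + T + W + e.

Here T is the change that continued holding would have produced, W is the change associated with withdrawal, and e is noise. Subtraction gives:

D = L(first after) − L(last in contact) = T + W + e.

The cell's baseline and its earlier response to loading have cancelled. The hold's trend estimates T, and its scatter indicates the size of e. If L was already climbing, measure T in additional cells kept indented for the same total time.

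Fitting a decay from retraction assumes that W is not positive. After deep indentation of HeLa nuclei with pyramids, it is positive in all three regions. Expect this at the envelope at 50–100 nN, without assuming it at lower forces. With sharpened cylinders, L stays level or falls slightly. Other cells, shapes and retraction speeds are not established, so measure D in a pilot. Include later images, as the rise's duration is unknown.

The decision follows from D. If lifetime is level or falling, keep your probe. If it steps up beyond trend and noise, do not fit that as relaxation. Change to a sharpened cylinder, accepting more nuclear deformation and puncture at lower force, or, if pyramids are essential, run a cylinder of similar stiffness alongside.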